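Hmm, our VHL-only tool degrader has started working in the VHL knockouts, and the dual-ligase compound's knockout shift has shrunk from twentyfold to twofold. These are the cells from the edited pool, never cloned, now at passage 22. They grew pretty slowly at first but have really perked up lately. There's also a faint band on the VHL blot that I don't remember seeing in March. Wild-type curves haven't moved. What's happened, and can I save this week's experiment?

Your pool has almost certainly been overtaken by cells with functional VHL, either unedited or carrying in-frame edits. VHL loss slows many lines, so those cells gain with every passage. That explains the faster growth, the band and the returning activity, and even a little VHL can support substantial degradation. Contamination with wild-type cells is the runner-up and has the same fix.

This week's data can't stand as a knockout comparison, although the wild-type curves remain usable. Don't try to correct for the mixture, and check recent runs for when the VHL-only compound began working.

To confirm, blot current, early and wild-type cells together, and sequence across the cut site with ICE or TIDE analysis. Expect fewer frameshifts and more wild-type or in-frame alleles.

The quickest rescue is to thaw your earliest vial, verify that the VHL-only degrader is inactive, and repeat within a few passages. Without one, compete the dual compound in wild-type cells with VH298 at about 50 µM, checking that this blocks the VHL-only degrader. The VHL-inactive epimer is a less reliable substitute, because it may reach higher levels in cells and mask VHL's contribution by degrading more through the other ligase.

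For a lasting fix, isolate two or three clones from early or freshly edited cells, confirm frameshifts in every allele, and bank them promptly. Keep the small, slow colonies, since they are likelier to be true knockouts, and include the VHL-only degrader in every run.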